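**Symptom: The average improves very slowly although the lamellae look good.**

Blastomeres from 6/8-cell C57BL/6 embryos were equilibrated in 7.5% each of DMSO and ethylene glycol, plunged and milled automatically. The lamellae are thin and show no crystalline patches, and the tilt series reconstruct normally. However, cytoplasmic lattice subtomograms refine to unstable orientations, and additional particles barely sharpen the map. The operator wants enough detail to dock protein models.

**Likely cause:** The cells received a dose intended for intact embryos, about three times their requirement. Extra cryoprotectant lowers the protein-to-solvent contrast on which alignment depends. Ice screening detects only underdosing, and further collection simply adds more low-contrast particles.

**Remedy:** Reduce the final concentration to 2.33% of each agent. This reliably vitrifies these cells, whereas finishing at 1.75% or omitting the agents does not. Aim to freeze within ten minutes of beginning dissociation.

1. Dissolve the zona with roughly 10 seconds in acidic Tyrode's solution, and rinse five times in KSOM.
2. Treat with 0.5% trypsin and 1 mM EDTA in PBS at 37°C for no more than 2 minutes.
3. Rinse quickly five times in PBS containing 4% BSA and 0.5 mM EDTA, and separate the cells in it using a 50 µm pipette.
4. Equilibrate for 3 minutes in KSOM containing 1.75% of each agent, followed by 3 minutes in 2.33% of each.
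5. Transfer the cells in 2–3 µL of that last solution to glow-discharged 200-mesh gold R2/2 grids. Spread them out, because close neighbours vitrify poorly.
6. Blot for around 6 seconds at 25°C and 95% humidity, and plunge into liquid ethane.

**Verification:** On a different freezer, test above and below 2.33% and select the minimum that works consistently. Match thickness and defocus when assessing contrast. The resolution gained from dose alone is uncertain, so plot 1/d² against ln N for each preparation, with d the resolution and N the particle count. The slope equals 2/B, and lower B means better data. Extend the line to your target, then divide the particles needed by the yield per embryo to budget embryos. To check for handling damage, confirm that reaggregated cells reach blastocyst and that the average agrees with an intact-cell map.

**Limits:** Oocytes, zygotes and larger blastomeres need their own titration. To preserve cell contacts, leave embryos whole and follow step 4 with 3.5% of each for 6 minutes and 7.5% of each for 3 minutes.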